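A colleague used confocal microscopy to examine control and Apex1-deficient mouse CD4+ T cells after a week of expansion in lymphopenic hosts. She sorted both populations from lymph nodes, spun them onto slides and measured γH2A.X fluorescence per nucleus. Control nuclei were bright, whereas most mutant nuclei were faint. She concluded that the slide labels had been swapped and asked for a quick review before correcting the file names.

Keep the labels, and genotype leftover cells if in doubt. Brighter controls are the expected result, by microscope as by cytometer. Healthy dividing T cells generate abundant γH2A.X through replication and repair signaling. Without Apex1, cells cycle less and leave abasic sites uncut, so badly damaged nuclei can look faint. Because laboratories report mixed results, verify this in fresh sorted cells by measuring abasic sites with an aldehyde-reactive probe and apoptosis with cleaved caspase-3. If both are higher in the mutant, repair has failed despite the weak fluorescence.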